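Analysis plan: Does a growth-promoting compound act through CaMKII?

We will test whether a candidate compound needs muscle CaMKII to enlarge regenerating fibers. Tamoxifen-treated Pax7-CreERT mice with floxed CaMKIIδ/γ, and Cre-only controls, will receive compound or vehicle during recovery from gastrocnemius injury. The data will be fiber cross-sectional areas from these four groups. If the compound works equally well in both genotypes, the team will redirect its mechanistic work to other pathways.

CaMKII protein can outlast its gene by three months or more in quiescent satellite cells. After one injury, the compound could act through residual kinase and falsely appear independent of it. Because this persistence is not firmly established, we will measure protein directly.

**Preparation.** All mice will receive tamoxifen daily for six days and weekly until week 8, when a preparatory injury will drive dilution through cell division. Regeneration will continue until week 16.

**Condition for proceeding.** Myoblasts from a parallel cohort's injured muscles must show CaMKII loss against controls on a western blot. Otherwise, we will pause to investigate incomplete recombination and fibroblast contamination. This cohort will also provide baseline fiber areas and Pax7-positive counts.

**Primary outcome.** We will reinjure the same muscle, begin compound or vehicle only then, and measure whole sections 14 days later. Using mouse means, we will estimate this interaction with its confidence interval:

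(compound − vehicle in controls) − (compound − vehicle in knockouts).

**Interpretation.** A positive interaction supports dependence on CaMKII in fibers or their precursors. A wide interval spanning zero will not justify abandoning the pathway.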